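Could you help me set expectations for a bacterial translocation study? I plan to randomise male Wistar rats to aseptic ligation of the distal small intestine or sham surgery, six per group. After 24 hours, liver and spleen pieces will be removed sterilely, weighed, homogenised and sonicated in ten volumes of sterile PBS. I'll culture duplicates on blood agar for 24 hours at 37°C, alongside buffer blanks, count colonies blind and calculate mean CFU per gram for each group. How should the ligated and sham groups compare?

Let's start with what a day of obstruction does. Contents pool above the ligature, bacteria multiply, and the distended mucosa becomes injured and leaky. More organisms cross into portal blood and lymph, so we expect more to survive in the liver and spleen. Sham animals have an intact barrier and should clear the few that cross after handling.

Now we should ask whether one or two extreme rats could create a misleading difference, since these counts can span orders of magnitude. For that to happen, the groups would have to be essentially alike, with the rare high counts landing in the ligated group by chance. Here we expect shams near the detection limit and most ligated rats above it. An extreme animal could easily shift the ligated mean severalfold, but that changes our estimate of the effect's size and is unlikely to change its direction.

We might also wonder whether sonication kills the bacteria. Prolonged, hot probe sonication can, but it would have to remove most viable organisms to erase this contrast. Brief, chilled treatment applied equally to both groups is unlikely to do that.

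So we should expect clearly higher counts in both liver and spleen after ligation. As a rough estimate, shams will give zero or a few colonies, while ligated rats will give hundreds to thousands of CFU per gram, with wide scatter and perhaps an occasional negative organ. If we plate 100 µl of the roughly tenfold homogenate, one colony represents about 100 CFU per gram, so we should report empty plates as below that limit and show individual values beside the means. With clean blanks, that pattern supports increased translocation of bacteria that grow under these conditions, mainly facultative organisms such as coliforms and enterococci.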